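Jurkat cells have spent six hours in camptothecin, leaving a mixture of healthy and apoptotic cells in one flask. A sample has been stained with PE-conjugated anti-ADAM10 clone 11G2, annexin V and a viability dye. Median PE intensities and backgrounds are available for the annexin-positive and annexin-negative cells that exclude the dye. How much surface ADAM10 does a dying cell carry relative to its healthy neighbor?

Annexin binding means exposed phosphatidylserine, which probably tips the 11G2 epitope toward the membrane. Staining can almost vanish even while ADAM10-dependent shedding increases.

Write background-subtracted fluorescence as S = kNa, where k is a detection constant, N counts surface molecules and a is the accessible fraction. Dividing apoptotic by live gives:

R = (N_apoptotic / N_live) × (a_apoptotic / a_live).

One measurement cannot determine both factors, and calibration only establishes k. Therefore, obtain the abundance factor using another extracellular antibody, validated against surface biotinylation and knockout cells. Dividing the 11G2 ratio by that factor estimates relative accessibility.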